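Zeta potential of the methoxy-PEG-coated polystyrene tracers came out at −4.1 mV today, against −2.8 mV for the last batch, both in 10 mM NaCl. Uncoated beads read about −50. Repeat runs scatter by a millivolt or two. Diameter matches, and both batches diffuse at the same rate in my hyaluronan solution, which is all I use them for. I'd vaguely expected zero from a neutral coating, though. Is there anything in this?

No, your beads are fine. A difference of 1.3 mV is within your repeat scatter, and both batches count as near neutral.

A few negative millivolts is normal for PEG on polystyrene. The coating moves the slipping plane away from the charged surface, but some charge remains underneath, and in 10 mM NaCl a little of its potential still reaches the outside. Going from about −50 mV to −3 or −4 mV is what you'd expect from a good coating.

Matching diameter and diffusion in hyaluronan are the checks that matter for your purpose, so record the value with its salt concentration and pH, and use the new batch.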